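Ligand trapping is used to time an enzyme's closure by capturing the closed form as it appears. In a mutant with poor proton transfer, however, the capture chemistry can become the slowest step. The curves still fit, and closure is blamed for the delay.

Similarly, β-galactosidase staining identifies senescent cells through a lysosomal enzyme. After bafilomycin treatment, the stain can nearly vanish from cells that otherwise remain senescent, probably because the enzyme stays disrupted. In both assays, an intervention interferes between the event and its detection.

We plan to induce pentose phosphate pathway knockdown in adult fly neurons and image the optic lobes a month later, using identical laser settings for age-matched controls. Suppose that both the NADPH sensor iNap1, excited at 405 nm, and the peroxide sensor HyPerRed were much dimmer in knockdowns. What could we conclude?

Any conclusion assumes that detection has survived a month of intervention, since impaired detection reads low whatever the underlying state. The knockdown stands where the mutation and bafilomycin stood, and the sensors replace the trap and stain. A literal reading gives less NADPH and less peroxide. Yet oxidative stress should dim iNap1 and brighten HyPerRed, so joint dimming suggests failure and establishes neither claim.

Sustained redox disruption can put out both sensors, exceeding normal age-related fading, although evidence is sparse and the mechanism unproven. Verify them in each genotype at each age. Starting conditions from permeabilized larvae are 100 µM cumene hydroperoxide then 40 µM NADPH for iNap1, and 600 µM peroxide then 10 mM pyruvate for HyPerRed. Record dark samples as unmeasurable, and assess late damage by 4-hydroxynonenal staining normalized to N-cadherin.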